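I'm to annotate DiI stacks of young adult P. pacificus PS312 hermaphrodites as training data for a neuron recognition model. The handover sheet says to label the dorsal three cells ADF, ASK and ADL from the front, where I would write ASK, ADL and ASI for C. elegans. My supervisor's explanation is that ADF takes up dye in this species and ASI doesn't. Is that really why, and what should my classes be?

That is the likeliest explanation, but it hasn't been demonstrated. The labels rest on anatomy: the rear cell has the ADL-like axon bypassing the commissure, and the front cell has two cilia on a bulbous base. Copying the C. elegans order would probably teach the model a one-cell shift.

I'll stain separate DiI and DiO batches and see whether the single dorsal DiO cell matches the rear position. If not, I'll verify the stain on C. elegans and trace axons. If so, my classes, front to back, will be AM9 (provisionally ADF), AM4 (provisionally ASK) and AM2 (ADL).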